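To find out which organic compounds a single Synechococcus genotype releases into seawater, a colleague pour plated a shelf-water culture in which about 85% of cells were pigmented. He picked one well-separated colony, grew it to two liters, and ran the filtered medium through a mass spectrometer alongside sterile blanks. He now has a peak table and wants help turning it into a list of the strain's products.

Picking an isolated pour-plate colony is the customary route to purity, but such colonies often carry heterotrophs, probably because these swim through soft agar. They both consume and release compounds, which sterile blanks cannot correct. Liquid dilution seldom solves this, because lone cyanobacteria often need bacterial help. Test the culture and, if it is mixed, purify it before assigning peaks.

1. Count both populations by SYBR Green and pigment fluorescence. Passage during exponential growth until heterotrophs are below 50%, preferably 10%.
2. Raise a helper such as Henriciella to mid-exponential phase in marine broth.
3. Boil 0.3% low-melting-point agarose in sterile seawater. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM and sodium bicarbonate to 6 mM. At 35°C, add 100,000 helpers/mL. Pour 15–20 mL per dish and cool for at least ten minutes.
4. Dilute the Synechococcus to 500, 250 and 125 cells/mL.
5. Just before spotting, overlay a 47 mm, 0.2 µm polyethersulfone filter, which allows chemical exchange while confining the helpers. Apply twelve 10 µL drops.
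6. **Dry the drops completely**, for 30–60 minutes under laminar flow. Remaining liquid lets contaminants swim and multiply.
7. Seal and incubate upright under normal conditions, avoiding heat from below. Include separate undiluted spots and pour plates. Expect dense growth within two weeks and single colonies in four to six. If only controls grow, change helpers.
8. Compare colonies per spot with the mean input, λ. Full recovery leaves exp(−λ) of spots empty, or 29% at 1.25 cells. Much poorer recovery weakens the single-genotype claim.
9. Pick many colonies from the most dilute spots into 200 µL of medium. Put 20 µL into 180 µL of marine broth, rejecting any that cloud within three days. Check the rest for stained cells without chlorophyll, repeat after scale-up, and replate contaminated clones.

Not every strain can be purified this way. Until a verified line is measured, attribute the peaks to the whole culture.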